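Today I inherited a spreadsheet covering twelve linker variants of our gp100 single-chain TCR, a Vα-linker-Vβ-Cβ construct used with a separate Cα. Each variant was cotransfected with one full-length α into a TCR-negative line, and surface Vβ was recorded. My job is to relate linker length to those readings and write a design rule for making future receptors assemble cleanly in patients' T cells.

A lone α chain will rescue nearly any three-domain scTCR in cells that offer it no other partner. A rule fitted to this spreadsheet could therefore describe pairing that mostly vanishes in T cells. I need new measurements first.

I'll test parental and several unrelated human α chains alongside a nonparental, full-length β of another Vβ family. My response variable will be Vβ fluorescence expressed as (α-plus-β sample − scTCR alone)/(Cα sample − scTCR alone). That score is unvalidated, so any linker trend must exceed replicate noise. Good linkers must also preserve multimer binding when α and Cα are both present, with and without β.

Vβ won't tell me whether Vα is being displaced. For that, I'll silence each variant with a CDR3α point mutation, verify expression without binding when given Cα, and see whether parental α restores binding.

Few constructs have been assessed this way. Before writing any rule, I'll repeat the silenced comparison in primary T cells, including responses to titrated peptide and processed antigen.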